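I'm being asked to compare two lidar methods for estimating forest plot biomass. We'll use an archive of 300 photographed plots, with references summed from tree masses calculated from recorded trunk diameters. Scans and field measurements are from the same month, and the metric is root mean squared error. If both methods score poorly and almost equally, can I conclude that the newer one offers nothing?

Growth between survey and scan would be most people's first concern, but it is negligible within a month.

I'm more interested in the fact that both methods face one yardstick, pieced together from many individual entries. Any huge mistake in those adds nearly the same squared error to each competitor, making both look bad and shrinking the apparent gap.

Here a 25.0 cm trunk entered as 250 cm would create a giant that neither method sees. If such records contributed 100 tonnes per hectare of root mean squared error, true errors of 20 and 30 would appear as about 102 and 104. I'd dismiss a real improvement. That's only a possibility for this archive, but I can't interpret a tie until I've checked.

Before running either method, I'll screen plot totals for physical plausibility, compare each diameter with its species' range, and confirm that trees sum to plots. I'll consult photographs for anything flagged, since real giants must stay. Only independent evidence will justify a correction and a recalculated total, and plots that can't be repaired will be logged and left out of the corrected set. I'll then report both methods against archived and corrected references, give the numbers changed and excluded, and decide about the newer method from the corrected comparison.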